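A microscopist scanning with a hovering pipette naturally assumes that its rise and fall trace the surface's height. But the gap beneath it shrinks over strongly charged material, so a weakly charged film on such a base looks too thick. More generally, any unintended influence on a reading can masquerade as the quantity you wanted.

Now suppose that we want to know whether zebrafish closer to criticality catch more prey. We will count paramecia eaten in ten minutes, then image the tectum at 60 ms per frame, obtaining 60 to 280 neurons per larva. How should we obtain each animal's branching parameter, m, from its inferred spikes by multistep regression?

Our height is m, and our charge is the number of recorded cells. Larvae with few cells will tend to rank too low. If good hunters also yield more cells, we could invent a relationship, and otherwise we could blur a real one.

This happens because following fixed neurons and summing their spikes into slow frames breaks the estimator's tolerance of subsampling. In simulations it reads severely low below about 100 neurons.

So refit random subsets at several sizes for each larva. Without looking at hunting scores, choose one count where m stops climbing, provisionally at least 125. Exclude and report larvae below it, and correlate prey capture with m averaged over repeated draws at that count.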